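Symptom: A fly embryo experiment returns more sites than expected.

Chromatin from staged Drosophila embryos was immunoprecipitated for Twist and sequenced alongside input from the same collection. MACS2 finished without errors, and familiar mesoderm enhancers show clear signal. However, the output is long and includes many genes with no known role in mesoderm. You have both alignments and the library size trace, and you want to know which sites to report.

Possible cause: The input may be creating calls. Without a control, MACS2 estimates local background from 10 kb of surrounding ChIP. With one, it relies on the control, so sparse or uneven input can lower the bar and yield several times more peaks.

Diagnosis: Pin the fragment length to your measured insert size using `--nomodel --extsize`, since an underestimate can also swell the list. Run with and without `-c`, both at `-g dm -q 0.05`, then remove blacklisted regions and compare. Repeat at `-q 0.01` to expose borderline calls. Above all, assess shared and run-specific peaks separately. Check whether summits exceed flanking ChIP coverage and whether Twist motifs are enriched over matched random regions.

Remedy: When the input's additions are mainly flat and motif-poor, report the no-control peaks, excluding those with obvious matching input pileups. When it mainly removes artifacts or adds convincing sites, keep it. Verify that known enhancers remain, and record all counts.

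Limits: The evidence is slim and comes from liver, so let your own comparison decide. Broad marks and amplified genomes still need good input.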